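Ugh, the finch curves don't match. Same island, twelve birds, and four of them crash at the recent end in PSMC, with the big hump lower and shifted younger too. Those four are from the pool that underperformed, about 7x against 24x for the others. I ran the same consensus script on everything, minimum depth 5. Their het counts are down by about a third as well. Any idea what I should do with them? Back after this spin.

That's almost certainly the low coverage. At 7x with a minimum depth of 5, many true hets get called homozygous, which lowers the curve, shifts it younger and drags down the recent end.

To confirm, downsample two good birds to 7x (samtools view -s 0.29) and run the same script. If they lose about a third of their hets and take on the same shape, you have your answer. If the four still look worse, check for long runs of homozygosity in case they're also inbred.

I'd use the eight good birds for the main figure, which is plenty for one island, and put the four in the supplement with the downsampling test. If you need all twelve, top them up to at least 18 to 20x. Look at duplicate rates first: low duplication means you can resequence the same libraries, while high duplication means making new ones.

Without more sequencing, you can apply the false negative correction in psmc_plot.pl through -M, using the het loss from your downsampling. It only rescales the axes, so it may line up the hump without fixing the crash. Don't just raise the minimum depth to 10, as you'd discard most of their genomes. The four are still useful for structure and diversity using genotype likelihoods in ANGSD.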